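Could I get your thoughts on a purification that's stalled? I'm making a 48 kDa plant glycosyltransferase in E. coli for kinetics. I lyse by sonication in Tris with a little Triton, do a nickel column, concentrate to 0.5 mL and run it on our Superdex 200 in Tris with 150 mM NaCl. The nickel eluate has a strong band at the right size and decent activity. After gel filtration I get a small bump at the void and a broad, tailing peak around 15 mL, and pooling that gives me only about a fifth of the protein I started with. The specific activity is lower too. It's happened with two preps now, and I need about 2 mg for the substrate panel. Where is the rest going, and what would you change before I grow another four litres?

My best bet is aggregation in the concentrator, since 15 mL is about right for your monomer on a 24 mL column. Run a small batch, comparing total activity and gel bands in the eluate, flow-through, spun concentrate and peak. Avoid A280, which Triton and imidazole inflate.

- If it disappears during concentration, desalt promptly into Tris with 300 mM NaCl, 10% glycerol and 1 mM TCEP. Keep it cold and below about 2 mg/mL, making several injections.
- If it disappears on the column, it's probably sticking, which fits the tailing. Clean with 0.5 M NaOH and use that same buffer.
- If losses persist, it may need the carried-over detergent, so try 0.01% Triton throughout.

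If the nickel eluate is about 90% pure, just desalt it and run your kinetics, with an empty-vector control.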